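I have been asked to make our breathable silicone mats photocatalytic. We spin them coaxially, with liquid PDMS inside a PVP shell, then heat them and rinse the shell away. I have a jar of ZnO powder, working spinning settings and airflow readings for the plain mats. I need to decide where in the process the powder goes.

Most people would stir it into the shell solution. But ZnO beside uncured silicone can leave a nearly airtight film after washing, even when the fresh fibers look perfect and only about 1 wt% stays behind. So I will spin without particles, cure for 24 hours at 100 °C, and rinse three times in ethanol. Only then will I immerse the mat in 0.1–0.35 mg/mL ZnO in isopropanol and graft under 365 nm light (5 mW/cm², two hours). After rinsing and drying, I will compare its airflow with plain mats.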